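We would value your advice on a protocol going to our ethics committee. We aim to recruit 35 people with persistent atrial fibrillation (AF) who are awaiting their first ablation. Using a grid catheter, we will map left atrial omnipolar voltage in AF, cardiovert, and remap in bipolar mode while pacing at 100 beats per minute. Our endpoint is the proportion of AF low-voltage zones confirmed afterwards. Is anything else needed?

Your protocol needs a fast reference too. At 100 beats per minute, or 600 ms, you will miss tissue whose voltage drops only near fibrillatory rates. That could wrongly discard a couple of zones per person.

Request approval for two complete bipolar maps before ablation, first at 600 ms and then at 250 ms, which may reinduce AF. Specify one catheter, one set of settings and proximal coronary sinus pacing for both. Write in 1:1 capture, pauses for hypotension, and separate analysis of anyone unable to sustain 250 ms.

Keep sampling density comparable, pair locations within 3 mm, and apply a 0.5 mV threshold to every map. Tabulate AF zones as fixed when slow pacing confirms them, functional when only fast pacing does, and unconfirmed when neither does. Your endpoint becomes (fixed + functional) / all AF zones assessed at both rates.

Because the evidence is narrow, test whether the answer survives different overlap rules and a second pacing site. Tell the committee that benefit from ablating functional zones is unproven.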